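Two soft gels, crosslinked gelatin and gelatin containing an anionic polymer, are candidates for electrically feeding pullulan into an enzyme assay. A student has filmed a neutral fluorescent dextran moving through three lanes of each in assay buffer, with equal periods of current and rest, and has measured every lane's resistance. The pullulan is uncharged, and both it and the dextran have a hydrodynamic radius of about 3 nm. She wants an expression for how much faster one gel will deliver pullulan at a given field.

A front advances through drift and diffusion. The resting period estimates the diffusive part, giving v_on ≈ μE + v_off. Ohm's law supplies E = IR/L for current I, resistance R and lane length L. Rearranging gives μ = (v_on − v_off)L/(IR).

Inside a gel, μ can depend on molecular radius r, because radius determines which pores are accessible. The measured ratio is therefore Q(r) = μ_blend(r)/μ_plain(r).

Trouble arises when Q is measured at one radius and applied at a very different one. Mobility can fall with size in gelatin and climb in an anionic blend, making the two changes compound. Support for that behaviour is sparse and inconsistent, so anyone changing cargo size should check with a tracer to match.

In this case, both molecules are neutral, flexible polysaccharides with a radius of 3 nm. Whatever sieving the pullulan will meet is already included in the dextran measurement, which was made in the same buffer. Hence Q_pullulan ≈ Q_dextran.

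She should compute μ for every lane, average within each gel, and use the ordinary ratio of those means, with its error, as her prediction.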